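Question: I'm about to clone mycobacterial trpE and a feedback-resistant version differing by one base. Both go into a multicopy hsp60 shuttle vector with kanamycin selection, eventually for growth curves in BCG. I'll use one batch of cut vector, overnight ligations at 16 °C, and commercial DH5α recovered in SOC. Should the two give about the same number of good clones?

Best answer: As DNA they are nearly identical, but one encodes a catalyst that the cell cannot turn down, and it will be expressed during cloning. Clone counts reflect survival as well as ligation. Two inserts can therefore join equally well and give entirely different plates.

The hsp60 promoter works in DH5α. Tryptophan can restrain your normal TrpE, whereas the mutant probably keeps converting chorismate to anthranilate until the cell suffers. You may get wild-type clones and no correct mutants, and be tempted to blame the insert preparation.

That all-or-nothing failure does occur with feedback-resistant trpE under hsp60, although few alleles have been examined and toxicity hasn't been demonstrated. Don't rely on rich medium to save it.

Send the wild type through DH5α, but keep most of the mutant ligation for BCG. Desalt it into water, pulse in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω, and plate the lot on 25 µg/mL kanamycin. In three weeks, test colonies across a vector-insert junction, then sequence the promoter and full gene from PCR products.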